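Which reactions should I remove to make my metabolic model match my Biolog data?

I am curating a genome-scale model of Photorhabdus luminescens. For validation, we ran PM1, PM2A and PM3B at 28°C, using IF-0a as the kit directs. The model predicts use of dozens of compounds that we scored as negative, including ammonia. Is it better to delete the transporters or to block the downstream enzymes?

Leave the model alone until you have rerun the plates, or you may delete real pathways. IF-0a is reported to inhibit Photorhabdus respiration and growth, making those negatives unreliable. Substitute ammonium-free M9 salts, supplemented with 0.05% Casamino Acids for PM1 and PM2A, or 20 mM mannose for PM3B. Your ammonia result may hold, since tested strains needed organic nitrogen, which is why the carbon plates get amino acids. Few strains have been examined, so confirm the inhibition by changing only the base fluid while supplying both supplements. Then curate against the new calls.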